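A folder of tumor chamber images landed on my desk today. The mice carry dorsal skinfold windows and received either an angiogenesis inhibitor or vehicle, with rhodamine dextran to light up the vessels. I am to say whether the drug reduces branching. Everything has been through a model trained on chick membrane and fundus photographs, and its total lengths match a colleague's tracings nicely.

Matching lengths cannot settle this. The model may fill a thick vessel with short false connections and tag one junction several times, giving as much as tenfold the manual count with little extra length. A drug that narrows vessels could then seem to prune them.

I will inspect the fattest vessels in each arm first, marking their real forks with the overlay hidden. Then I will reveal it at high magnification and tally junctions inside the lumen and repeated tags. If these are frequent or uneven between arms, I am counting manually.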